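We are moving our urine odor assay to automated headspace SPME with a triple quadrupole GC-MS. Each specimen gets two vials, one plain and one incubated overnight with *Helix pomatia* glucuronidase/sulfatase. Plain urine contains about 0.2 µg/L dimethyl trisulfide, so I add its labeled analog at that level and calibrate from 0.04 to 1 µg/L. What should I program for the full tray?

Give the incubated vials their own spike and curve. Dimethyl trisulfide looks unable to form conjugates, yet this treatment can raise it around fifteenfold, whichever instrument follows. Your expected level becomes 0.2 × 15 = 3 µg/L, triple your highest calibrator. After incubation, add label equivalent to 3 µg/L of urine and calibrate from 0.6 to 15 µg/L. That multiplier is thinly supported and your vial conditions may alter it, so measure the rise in several specimens first and bring analyte and label close to 1:1 before loading the tray.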